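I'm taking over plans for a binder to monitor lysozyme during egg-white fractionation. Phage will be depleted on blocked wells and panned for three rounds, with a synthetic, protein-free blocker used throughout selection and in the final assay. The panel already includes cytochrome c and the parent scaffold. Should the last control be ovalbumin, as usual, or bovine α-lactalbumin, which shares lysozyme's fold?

Relying on depletion makes me ask what the blocker contains. When it includes a relative of the target, clones that recognise both can survive while being presumed gone. That is why lysozyme binders panned in milk need testing on α-lactalbumin.

For that trap to operate, though, the relative must be in the blocker, and mine has no protein at all. Nor will α-lactalbumin arrive with the samples, since it is a mammalian milk protein. A clone might happen to recognise it, but would never meet it in this work.

Ovalbumin makes up about half the protein in egg white, so sticking to it would matter. I'll use ovalbumin, at the top concentration of my lysozyme titration.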